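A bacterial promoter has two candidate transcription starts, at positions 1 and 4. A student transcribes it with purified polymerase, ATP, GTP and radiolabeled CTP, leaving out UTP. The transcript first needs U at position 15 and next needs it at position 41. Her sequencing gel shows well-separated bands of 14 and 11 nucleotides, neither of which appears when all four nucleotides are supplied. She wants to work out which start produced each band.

RNA that begins at s and halts just before position p has length p − s. The first stop therefore gives 15 − 1 = 14 and 15 − 4 = 11.

Some polymerases may slip through to the next stop. When the stops are as far apart as the starts, this makes downstream RNA exactly as long as the upstream product, and its 5′ end must be identified.

Here the next stop is at 41, so escaped chains would measure 40 and 37, far from either band. Length is sufficient: assign the 14-mer to position 1 and the 11-mer to position 4.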